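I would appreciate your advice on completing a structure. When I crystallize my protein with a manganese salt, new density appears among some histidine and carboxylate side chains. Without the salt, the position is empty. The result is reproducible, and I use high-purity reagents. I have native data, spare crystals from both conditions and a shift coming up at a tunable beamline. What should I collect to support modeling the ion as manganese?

Plan to test for zinc as well. It generally binds these side chains more tightly and can come from labware, solutions or the protein itself. It may be the major occupant even though the site needs manganese salt to fill, and neither repetition nor reagent purity settles the matter. The manganese edge alone is also insufficient, since an equal mixture still gives about a threefold jump there.

1. Record emission spectra at about 12 keV from crystals grown each way. These reveal candidate metals without locating them.
2. Scan every candidate's edge, and include zinc regardless.
3. Collect low-dose anomalous data from a single crystal at 6.50, 6.60, 9.60 and 9.70 keV. Bracket any other candidate too, using 7.07 and 7.17 keV for iron. Protect the time for this step above all.
4. Calculate anomalous difference maps using one set of phases and one resolution cutoff.
5. Convert each peak to A = f″(S) × site peak / mean sulfur peak, using well-ordered sulfurs. Take f″(S) as 0.8 for the manganese pair and 0.4 for the zinc pair. Raw heights in σ depend on each dataset's noise.
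6. Fit the occupancies q in A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn). At the four energies in ascending order, f″(Mn) is about 0.5, 3.9, 2.1 and 2.1 electrons, and f″(Zn) is about 1.0, 1.0, 0.5 and 3.9. Expect only rough occupancies.
7. Report a mixture if both edges show jumps. Name one metal only when adequate data show none for its competitors, and otherwise mark the assignment provisional.
8. As a check, grow crystals with 10 µM ZnCl₂ plus 1 mM MnCl₂ and see whether zinc's relative signal rises. Stay within one crystal form, and avoid millimolar zinc, which may precipitate the protein. An empty site with dilute zinc alone does not exclude zinc.

How often zinc intrudes is not established, so let your own data decide. They will not reveal its source or which metal binds in vivo.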